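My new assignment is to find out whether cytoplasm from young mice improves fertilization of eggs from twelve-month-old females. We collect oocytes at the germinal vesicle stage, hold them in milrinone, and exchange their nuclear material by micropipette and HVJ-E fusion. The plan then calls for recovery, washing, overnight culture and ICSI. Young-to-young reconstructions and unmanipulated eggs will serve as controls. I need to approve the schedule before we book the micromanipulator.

Is there any harm in leaving these cells so long between fusion and sperm injection? There can be when spindles are exchanged at metaphase II. Those eggs are poised to respond to calcium, and manipulation may release their arrest before sperm arrives. That is the reason for injecting a mature recipient first and exchanging immediately. Laboratories differ on the benefit, so I would test both orders if we ever worked at that stage.

Ours, however, are germinal vesicle oocytes held in prophase I. They have no metaphase II arrest to lose during fusion, and they must mature before they can be fertilized normally. Moving ICSI forward would only put sperm into unready cytoplasm.

I will approve the schedule as written. We will confirm fusion, allow recovery, wash out the milrinone and mature the cells overnight. We will then inject those with a first polar body and count zygotes with two pronuclei and a second polar body. I will report maturation and fertilization separately for each group, so that a failure to mature is not mistaken for a failure to fertilize.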